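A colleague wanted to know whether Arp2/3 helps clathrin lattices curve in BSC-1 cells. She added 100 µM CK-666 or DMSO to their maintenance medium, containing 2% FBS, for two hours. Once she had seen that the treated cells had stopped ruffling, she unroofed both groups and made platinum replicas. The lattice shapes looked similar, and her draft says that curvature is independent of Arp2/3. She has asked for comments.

The conclusion is premature. Even 2% serum lets abundant branched actin persist under CK-666, and a quiet cell edge does not establish inhibition at lattices. Her replicas can settle this. She should count the share of lattices contacting branched networks in both groups, disregarding unbranched filaments. If contact remains common after treatment, her result is inconclusive.

For the repeat, she should culture cells in 0.1% FBS for about 18 hours, then give 200 µM CK-666 for 4 hours at that same serum level. Her comparison group needs identical media with 0.2% DMSO, because starvation alone makes flat lattices somewhat larger and more numerous. A third group in 10% FBS will reveal that contribution. Coverslips should go directly into ice-cold buffer with phalloidin for unroofing and immediate fixation.

She should compare shapes only once most treated lattices lack branches while controls retain them. The evidence on serum is qualitative and these times are not proven minimums, so that check matters. If cells detach, she can skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS.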